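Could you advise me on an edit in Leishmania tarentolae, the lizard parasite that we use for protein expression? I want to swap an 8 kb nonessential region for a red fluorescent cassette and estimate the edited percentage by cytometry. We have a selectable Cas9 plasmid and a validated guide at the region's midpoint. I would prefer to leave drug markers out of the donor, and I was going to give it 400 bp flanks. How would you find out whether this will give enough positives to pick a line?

I would build a second donor with 800 bp flanks and run it alongside yours. Your deletion puts each flank 4 kb from the break, and a length that performs well next to a break may do badly that far away.

My reason comes from Plasmodium knowlesi. In that parasite, moving the homology arms kilobases from a single cut lowers the edited portion of the surviving population only little by little, and longer arms reclaim much of the difference. With each arm 5 kb out, 400 bp produces a meagre, variable yield, but 800 bp leaves something like half of the survivors edited. That finding belongs to one guide at one dispensable site in P. knowlesi. Whether it holds in your Leishmania is what the following comparison should settle.

First, prepare both donors as linear DNA. Keep the red cassette and the inner edges of the flanks identical, and extend the longer flanks outward, so that both donors specify the same 8 kb deletion.

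Second, divide one batch of cells between the two transfections and use your validated midpoint guide in each. Otherwise a better guide or healthier cells could pass for an effect of length.

Third, select for the Cas9 plasmid and wait until both populations have recovered. Resist scoring them in the first days, when unintegrated cassette can also make cells glow.

Fourth, record the red percentage in each recovered population. This tells you how the donors compare and roughly how much screening lies ahead. Simply detecting a junction by PCR in pooled cells would tell you neither.

Fifth, derive clones and check each for the new junctions and for disappearance of the old sequence. The latter check matters especially in your organism, since a red cell can retain an unedited copy of the chromosome.

If either donor gives a fraction you can practically screen, clone from the better culture and freeze the lines that pass both checks.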